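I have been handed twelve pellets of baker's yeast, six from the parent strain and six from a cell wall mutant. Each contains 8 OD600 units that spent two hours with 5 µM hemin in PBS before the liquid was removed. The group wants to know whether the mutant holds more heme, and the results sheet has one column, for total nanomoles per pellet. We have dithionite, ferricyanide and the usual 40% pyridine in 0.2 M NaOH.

My first question is whether the strong reagent can go onto these cells. It would be a poor choice if I needed the fraction of hemin that the yeast had reduced. Exposing cells to 40% pyridine makes the ferrous signal creep upward, probably because damaged membranes let reductants out. For that job I would wash with 10% pyridine in 0.2 M NaOH for 1–2 minutes, and go to 20% only after spinning out the cells.

But the sheet asks only for total heme. I will reduce everything with dithionite before taking the reading, so any earlier reduction by the cells cannot change the answer. The ordinary assay is right, and I can do it outside the anaerobic chamber.

1. I will resuspend each pellet in PBS to 500 µL, add 500 µL of the 40% reagent with its usual ferricyanide in the fume hood, and mix thoroughly.
2. I will give every tube the same extraction time, then spin at full speed so that debris does not scatter light.
3. I will blank the instrument with equal volumes of PBS and reagent, treated like the samples.
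4. I will transfer 900 µL of supernatant to a cuvette and mix in 10 µL of fresh 0.5 M dithionite in 0.5 M NaOH.
5. I will scan from 500 to 600 nm, repeating until the peak stops growing, and correct the baseline.
6. I will calculate heme in µM as 1000 × A557 / 34.7 for a 1 cm path. Since the whole extract is 1 mL, that is also the number of nanomoles recovered, apart from about 1% dilution by dithionite.

Then I can compare the two strains directly. I will label the values as total extractable heme, since they may include some of the yeast's own.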